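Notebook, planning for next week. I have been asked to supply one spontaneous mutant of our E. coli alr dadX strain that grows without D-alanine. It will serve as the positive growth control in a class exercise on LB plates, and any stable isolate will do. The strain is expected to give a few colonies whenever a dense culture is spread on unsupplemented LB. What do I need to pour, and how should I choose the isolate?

I should just select on LB and purify a colony. I did consider adding brain-heart infusion agar with sucrose and magnesium, because some strains dependent on cell-wall precursors give about ten times as many D-alanine-independent colonies there. That would matter if I were quoting an escape frequency or calling the strain well contained. But I need a single isolate that grows on LB, and LB selects for exactly that. Missing other escapees costs me nothing.

I will grow a few separate cultures to stationary phase with 200 µg/mL D-alanine, wash the cells, and spread them on plain LB at 37°C. I will keep the plates for several days in case colonies come up slowly. Then I will restreak a handful on LB with and without D-alanine, alongside the parent. Anything that regrows only with the supplement was residual growth and gets discarded.

After a second round of purification, I will freeze whichever isolate grows most reliably on plain LB and hand that one over.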